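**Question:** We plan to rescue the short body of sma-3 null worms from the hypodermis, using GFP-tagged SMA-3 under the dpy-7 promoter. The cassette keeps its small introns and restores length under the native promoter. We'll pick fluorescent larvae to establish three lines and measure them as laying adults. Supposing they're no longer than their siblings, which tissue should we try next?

**Best answer:** Most people would blame the tag, but your cassette rescues under its own promoter, so the fusion works.

What you're changing is the gene's control region, and that swaps its expression schedule along with its location. When both change together, a failure can't be pinned on location. Your replacement comes from a collagen gene whose transcription rises and falls with molting, which may leave the Smad scarce when growth calls for it, though that cause hasn't been tested. Moving on could mean abandoning the correct tissue.

Stay with the hypodermis and use elt-3. Both dpy-7 and rol-6 promoters can rescue a collagen mutant yet fail to restore length with a Smad. The record is mixed, and dpy-7 has worked for other labs, so check by comparing it with elt-3 using the same cassette and allele. Even elt-3 may recover less than half of the native promoter's gain.

Then take any construct that does nothing alone and inject it together with myo-2::sma-3 and marg-1::sma-3, which cover pharyngeal muscle and marginal cells. Make lines with just those two as well. If the triple mix gives longer worms, keep the hypodermis on your list.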